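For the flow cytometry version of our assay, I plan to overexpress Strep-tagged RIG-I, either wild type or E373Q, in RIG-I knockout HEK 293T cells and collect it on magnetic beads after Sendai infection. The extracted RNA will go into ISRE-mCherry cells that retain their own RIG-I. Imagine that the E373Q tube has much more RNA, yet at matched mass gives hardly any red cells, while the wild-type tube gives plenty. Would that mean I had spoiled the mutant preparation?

That is what I should expect from a properly made preparation. Overexpressed E373Q collects about threefold more RNA from these infected cells, and that RNA leaves an ISRE reporter near baseline at a dose where wild type's is active. Counting fluorescent cells doesn't change what was on the beads, so simply remaking the sample would get me nowhere.

Without hydrolysis to displace it, the mutant builds up on ribosomal RNA in uninfected cells. In infected ones, host RNA probably occupies it at the expense of Sendai RNA. A flat histogram can't distinguish that from dilution, or from a weaker infection caused by the mutant's constitutive signaling. To interpret it I need four things.

1. I need a proper negative gate. I'll transfect 250 ng per well into 2.5×10^5 cells in a 24-well plate, run them at 24 hours, and set the gate on cells given RNA from a GFP pulldown.
2. I need to see what dilution does by itself. I'll titrate wild-type pulldown RNA into uninfected-cell RNA, with 250 ng in every well. For a threefold yield gap, the key mixture is about 83 ng plus 167 ng. Red cells above background there, but not with the mutant sample, would rule out dilution as the sole cause.
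3. I need a well containing both pulldowns. Fewer positives than with the same wild-type amount plus filler would suggest inhibition.
4. Above all, I need Sendai RT-qPCR on inputs and eluates, expressing eluates per recovered protein. A drop already present in the mutant input points to suppressed infection. A drop confined to the eluate shows reduced capture, which fits competition. No drop in either leaves dilution, inhibition or capture of non-stimulatory viral RNA.

I'll keep the mutant sample for RT-qPCR and use wild-type pulldown RNA whenever I need a bright population.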